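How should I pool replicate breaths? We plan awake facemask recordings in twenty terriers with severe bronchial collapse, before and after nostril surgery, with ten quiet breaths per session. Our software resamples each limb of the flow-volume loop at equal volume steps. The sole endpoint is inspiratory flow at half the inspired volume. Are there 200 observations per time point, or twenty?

**Best answer:** Before counting, check what the resampling discards. Spacing points by volume nearly erases any stretch in which much time passes and little air moves. That matters when the answer lies in that stretch. In severe bronchial collapse, a quick early exhalation is followed by a long, slow tail, which needs flow-time and volume-time plots to be measured.

Your terriers may well have that tail. But your endpoint is halfway through inspiration, and is itself defined by volume. Compressing the end of the expiratory limb cannot change it.

So keep the software as it is. Read the mid-inspiratory flow from each loop and take the median of the ten breaths in each session. Breaths from one dog aren't independent, so analyse twenty paired before-and-after values, and report the change with its confidence interval.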